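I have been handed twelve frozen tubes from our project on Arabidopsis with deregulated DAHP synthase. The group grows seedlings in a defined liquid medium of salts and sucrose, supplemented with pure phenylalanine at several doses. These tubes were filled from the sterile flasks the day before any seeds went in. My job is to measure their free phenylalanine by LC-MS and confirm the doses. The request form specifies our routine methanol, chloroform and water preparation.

The routine preparation splits the phases with plain water, and its weakness is that about half of any arogenate present becomes phenylalanine. Leaves with deregulated DAHP synthase can hold so much arogenate that the reading comes out severalfold too high, and a labelled phenylalanine standard would not reveal it. For that tissue I would partition with pH 10 buffer, keep the extract alkaline, and make sure the two compounds eluted apart.

But could there be arogenate in these tubes? They were filled before sowing, from sterile medium made of known ingredients. Nothing living has been there to produce it, so the genotype is irrelevant. Water will do, and I will follow the form.

1. I will thaw and mix the samples, and prepare phenylalanine calibrants in unsupplemented medium, since salts and sucrose can affect ionisation. I will include a medium blank.
2. I will add 40 µL of each to 400 µL of 2:1 methanol:chloroform containing 25 µM norvaline, which tracks handling losses, and leave them on ice for an hour.
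3. I will spin them at 20,000 × g for 5 minutes at 4 °C.
4. To 175 µL of supernatant I will add 75 µL of chloroform and 135 µL of water, vortex for 5 minutes, and spin again.
5. I will freeze-dry equal volumes of upper phase and redissolve each in 100 µL of 80% methanol.
6. I will run our HILIC gradient in negative mode and integrate m/z 164.071 at the standard's retention time.
7. I will read the phenylalanine-to-norvaline ratios against the calibration curve, diluting and repeating anything above its range.

I can then report those concentrations directly beside the intended doses. They need no alkaline buffer, second extraction or correction for conversion.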